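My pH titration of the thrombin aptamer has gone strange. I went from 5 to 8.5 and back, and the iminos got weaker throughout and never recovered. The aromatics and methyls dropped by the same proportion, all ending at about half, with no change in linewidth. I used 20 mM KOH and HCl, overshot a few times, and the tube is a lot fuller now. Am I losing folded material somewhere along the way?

Almost certainly not, as this looks like dilution. All the signals fell together, the lines stayed sharp and the tube is fuller. Unfolding would cost you iminos preferentially and change the aromatic pattern. With titrants as weak as 20 mM, a round trip with overshoots can easily double the volume.

Measure the volume now and divide by the starting value. If the ratio is about two, that accounts for everything. You can rescue the series by multiplying each intensity by its volume over the starting volume or, if you didn't log the additions, by normalising the iminos to the thymine methyls in each spectrum. Any reversible dip remaining at high pH is probably faster exchange with water. Should the volume fall short of explaining it, retune, recalibrate the pulse and check total DNA from A260 and volume, since a little leaves on the electrode with each reading.

Next time, use 0.2 to 0.5 M KOH and HCl in 0.5 to 1 µL additions, mixing promptly, and go gently above pH 8 if you are in phosphate, which buffers poorly there. A little DSS gives you an internal standard that dilutes along with the DNA. Your present sample is still usable, and four times the scans will restore the original signal-to-noise.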